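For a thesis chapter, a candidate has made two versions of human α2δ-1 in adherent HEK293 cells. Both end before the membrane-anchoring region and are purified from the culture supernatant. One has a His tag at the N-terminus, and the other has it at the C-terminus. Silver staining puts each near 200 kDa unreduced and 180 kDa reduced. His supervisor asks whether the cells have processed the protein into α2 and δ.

The telling detail is that both proteins are truncated and secreted. Native, anchored α2δ-1 is normally processed, but this soluble form can largely escape cleavage.

**Question 1. What can he conclude from the silver stain?**

He can report the two apparent sizes, adding that they do not establish processing. Faster migration ordinarily suggests a departing chain, and 20 kDa seems about right for δ. Yet mostly uncleaved protein of this type behaves the same way, for reasons still unexplained. His provisional answer should be that it is probably mostly uncleaved, perhaps with a minor cleaved fraction. That expectation rests only on soluble human and similar porcine constructs.

**Question 2. Which version should he blot, and what should he look for?**

He should use the C-terminally tagged version, because its tag would depart with δ. The N-terminal tag would stay in the large band regardless. He should run reduced and unreduced lanes, retain the small proteins, and probe for His. Signal in the reduced 180 kDa band identifies uncleaved chains, whereas signal near 25 kDa identifies released δ. A strong upper band and a faint lower one would suggest limited cleavage.

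**Question 3. How can he confirm the answer independently of gel mobility?**

He first calculates the loss expected from cleavage, about 11 kDa plus glycans and any extra tag mass. He then splits each preparation, holds half in 10 mM DTT overnight at 4 °C, and leaves half unreduced. After desalting, he measures both by linear-mode MALDI-TOF in sinapinic acid. The unreduced half is the proper reference, since the sequence mass omits glycans.

A practically unchanged mass, together with a retained C-terminus, shows that the main species is uncleaved. Conflicting results call for a repeat under denaturing conditions, as incomplete reduction can mask cleavage. Even when the tests agree, he should not quote a precise percentage.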